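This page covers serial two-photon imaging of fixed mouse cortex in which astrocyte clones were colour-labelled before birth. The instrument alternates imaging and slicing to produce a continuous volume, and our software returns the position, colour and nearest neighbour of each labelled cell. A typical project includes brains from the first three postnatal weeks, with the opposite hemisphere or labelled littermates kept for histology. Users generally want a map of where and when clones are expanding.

Adjacent sister nuclei appear when an astrocyte divides, and they stay adjacent until the daughters move apart. Movement wanes along with division, so expect roughly 20% of labelled cells in such doublets from day 4 to day 21. Imaging a complete volume cannot reveal a pair's age.

1. Build the expansion map from EdU or Ki67 staining of lineage-labelled tissue at each age. A doublet map would show growth long after it had almost ended.
2. Assign sisters using colours below 2% frequency and distances under 600 µm, calibrated against your rarest labels. Common colours join unrelated cells.
3. Flag sisters closer than one mean nuclear diameter, about 6 µm, in three dimensions. Keep this rule constant, because the percentage depends on it.
4. Export 100 × cells in doublets / labelled astrocytes scored for each brain under "spatial arrangement", so that nobody mistakes it for a rate.
5. Overlay the depths of doublets and EdU-positive pairs. Doublets should span the cortex while new pairs favour upper layers. This check matters because stalling has been inferred without live tracking.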